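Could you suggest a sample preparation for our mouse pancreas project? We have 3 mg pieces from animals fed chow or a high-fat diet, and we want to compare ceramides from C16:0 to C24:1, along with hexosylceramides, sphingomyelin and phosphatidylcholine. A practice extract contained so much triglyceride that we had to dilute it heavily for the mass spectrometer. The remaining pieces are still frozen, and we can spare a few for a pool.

Spike the pieces with class-matched standards, including deuterated ceramide, then extract and dry them. Add 2 mL of hexane and 1 mL of 98:2 methanol/water. Vortex for three 30-second bursts, spin for five minutes, and evaporate the bottom layer under nitrogen at 30°C. Redissolve it at a higher concentration than your practice extract allowed.

Be exact about that water. Even 2% costs around a quarter of the ceramide signal you would get with dry methanol, and a conventional 95:5 mixture costs over half. Expect C16:0 to suffer much as C24:1 does. The extra water buys little, since 2% already sends most triglycerides and cholesteryl esters into the hexane and leaves your other three classes in the methanol. The standard corrects for ceramide loss but cannot restore sensitivity.

Your high-fat samples may behave differently from leaner pancreas. Before starting, run triplicates of a high-fat pool at 0%, 2% and 5% water and measure both layers. Check that the standard follows the native ceramides, and use the driest mixture that clears enough fat.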